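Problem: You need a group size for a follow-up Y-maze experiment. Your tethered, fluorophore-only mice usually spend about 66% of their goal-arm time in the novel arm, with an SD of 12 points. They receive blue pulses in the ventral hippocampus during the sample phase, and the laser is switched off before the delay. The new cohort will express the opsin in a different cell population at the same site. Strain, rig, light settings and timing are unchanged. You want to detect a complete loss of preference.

Use your existing control mean to set the effect size. Chance is 50%, so complete loss gives a difference of D = 66 − 50 = 16 points. For 80% power at a two-sided 5% level, each group needs about 16 × SD²/D² mice, which is 16 × 144/256 = 9. Add a few because the formula is approximate and some implants will miss.

An earlier baseline becomes unsafe when illumination moves into the delay and test. Even mice without opsin can then drop to chance, possibly because the flashes distract them while exploration is being scored. That change would call for a planning mean of 50–55% and a pilot under the new timing.

Your laser goes off before the delay, exactly as it did for the mice that supplied your baseline. You therefore already have control data for the intended schedule, and you need neither a lower estimate nor an extra pilot. Run the cohort with concurrent controls, confirm as usual that they exceed 50%, and compare the groups.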